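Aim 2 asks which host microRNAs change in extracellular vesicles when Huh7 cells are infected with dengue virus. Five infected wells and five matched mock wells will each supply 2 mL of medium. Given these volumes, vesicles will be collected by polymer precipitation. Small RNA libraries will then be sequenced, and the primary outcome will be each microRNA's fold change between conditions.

Virions would co-precipitate and contribute RNA to infected samples alone, so we will exploit their greater heat sensitivity. All clarified media, including mocks, will receive RNase A (1 U/mL, detergent-free), followed by 1 hour at 56°C. After centrifugation (3,000 × g, 15 minutes, 4°C), supernatants will be precipitated. Heating opens virions for digestion while surviving vesicles shield their contents; omitting RNase leaves residual viral RNA. Because support is limited to West Nile virus, a pilot must first confirm vesicle survival and clearance by both plaque assay and RT-PCR.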